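An RNA that should have stopped runs on into the next gene. According to today's reading, this can happen when deleting a mouse noncoding locus also takes out its termination signals. The readthrough may shift the neighbour's expression, which then passes for lost regulation. So removing something can create an activity, if that thing was also a barrier.

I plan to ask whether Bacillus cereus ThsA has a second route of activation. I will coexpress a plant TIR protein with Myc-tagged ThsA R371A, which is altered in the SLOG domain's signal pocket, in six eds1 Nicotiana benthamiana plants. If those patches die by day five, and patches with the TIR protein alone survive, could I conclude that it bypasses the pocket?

I would be reading my mutant as a pure subtraction too. The pocket substitution corresponds to the deletion, and unchecked NAD+ cleavage to the runaway transcript, though the mechanisms are unrelated. In fact R371A is known to kill these leaves by itself. I could announce a second route when my TIR protein had done nothing.

The SLOG domain probably inhibits the enzyme besides sensing for it, so I must allow that any pocket allele is a gain of function. I will first compare R371A alone with wild type alone in these plants, measuring protein and NAD+ at 40 hours. If NAD+ is near the assay floor, I will lower expression. Only then can I ask whether the TIR protein causes more depletion than its catalytically dead version does.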